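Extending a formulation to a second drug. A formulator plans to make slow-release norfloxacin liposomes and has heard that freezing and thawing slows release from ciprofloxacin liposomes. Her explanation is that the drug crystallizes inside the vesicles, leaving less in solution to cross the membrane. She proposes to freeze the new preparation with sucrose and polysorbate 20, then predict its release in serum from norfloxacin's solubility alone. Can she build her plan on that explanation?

Test-freeze the new preparation before relying on the prediction. Ciprofloxacin does crystallize inside thawed vesicles, and its early release roughly halves. A lower dissolved concentration is the likely reason, but slow crystal dissolution or membrane changes could contribute, and norfloxacin may behave differently.

Include unfrozen and surfactant-free frozen controls, and inspect for deposits or clouding at thawing and thirty minutes later. Measure percent free drug initially (R0) and after thirty minutes (R30) in 50% serum at 37°C. Because a surfactant burst can mimic faster release, base the plan on 100 × (R30 − R0)/(100 − R0), reporting R0 separately.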